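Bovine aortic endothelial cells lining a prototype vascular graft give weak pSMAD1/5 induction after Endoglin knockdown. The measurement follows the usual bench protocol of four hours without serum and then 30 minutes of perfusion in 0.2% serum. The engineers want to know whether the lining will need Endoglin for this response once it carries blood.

**Possible cause:** Dilute serum provides little BMP9, which can inflate reliance on a co-receptor. In HUVECs, Endoglin depletion reduces acute induction in 0.2% serum, leaves it apparently intact in 20%, and elevates pSMAD1/5 after a day in 20%.

**Remedy:** Omit starvation and perfuse with 20% serum as your primary test. Compare depleted and control linings at 30 minutes and 24 hours, under low and high shear, with static samples in identical medium. Infer a requirement only if the weakness remains. Bovine cells may differ, so measure both times before assuming the human pattern.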